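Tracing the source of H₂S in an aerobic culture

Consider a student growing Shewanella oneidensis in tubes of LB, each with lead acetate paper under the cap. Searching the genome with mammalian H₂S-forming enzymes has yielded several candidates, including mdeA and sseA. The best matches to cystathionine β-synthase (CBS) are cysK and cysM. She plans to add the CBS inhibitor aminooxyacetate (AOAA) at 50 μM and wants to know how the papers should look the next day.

The names cysK and cysM identify cysteine synthases. Although related to CBS, these enzymes remove sulfide by combining it with O-acetylserine. They share the pyridoxal phosphate cofactor that makes CBS sensitive to AOAA. The paper records a balance:

Net H₂S = production − consumption.

With consumption blocked and the γ-lyase MdeA still producing sulfide, the treated papers should be darker. Reasoning from the label "CBS inhibitor" gives the wrong direction. In this organism, neither rich medium nor so low a dose makes the effect negligible.

To test the prediction, suspend 2% lead acetate strips over treated and untreated cultures for about 20 hours. Controls must remain unsaturated, because a black strip cannot show an increase. Correct for cell density and measure the rise by methylene blue. Include a cysK deletion, which should also raise H₂S, and a complemented strain, which should restore the baseline.

Inhibition of CysK is inferred from the matching deletion phenotype. Check it by treating the mutant, where AOAA should add little. Other species need their own tests, as AOAA can lower H₂S where a true CBS produces it.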